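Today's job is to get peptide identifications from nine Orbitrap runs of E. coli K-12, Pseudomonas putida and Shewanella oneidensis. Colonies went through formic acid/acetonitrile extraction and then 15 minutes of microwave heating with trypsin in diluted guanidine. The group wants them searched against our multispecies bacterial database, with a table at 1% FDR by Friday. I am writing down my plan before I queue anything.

In bacterial digests made this quickly, peptides with three or more missed cleavages can outnumber all the rest. Our usual allowance of two would never test those sequences, so its results cannot tell me how complete the digestion was. Moving to five should give me around two and a half times as many peptides, whereas stopping at three could sacrifice about a third of that total.

I will start from the raw MS/MS headers, calculate each neutral mass as z × (m/z − 1.0073), and see how much of the distribution exceeds 3,000 Da. Anything approaching half would point to partial digestion, even with an average charge near 3+.

After opening the mass ceiling to 6,000 Da and widening length and charge accordingly, I will search one run per species at five, four, three and two, changing nothing else. The benefit beyond five is unknown, so a rising curve means I try six. Whichever limit first comes near the plateau goes on all nine runs. Finally, I will examine the gained matches for internal cleavage sites, separation from decoys and believable isotope envelopes.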